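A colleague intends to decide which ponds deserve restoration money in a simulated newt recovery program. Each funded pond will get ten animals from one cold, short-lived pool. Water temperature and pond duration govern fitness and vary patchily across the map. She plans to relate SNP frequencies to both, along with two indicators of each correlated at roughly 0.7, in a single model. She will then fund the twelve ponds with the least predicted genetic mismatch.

The model fitting should change before any money is assigned. In simulated patchworks like this, estimating drivers alongside correlated indicators can remove about a third of genomic offset's power to explain establishment. Her funding list could be worse than one based on environmental distance.

She should run a latent factor mixed model for each of the six variables alone, using all SNPs above 1% minor allele frequency and a factor count chosen by genetic PCA. The coefficients become the columns of B, which has L rows, one per SNP. Each pond's geometric offset is then dᵀBᵀBd/L, where d is its difference from the donor pool, scaled as in the models.

Is this certain to work? No. It improves prediction under simulated conditions like hers, but ten newts can still die out by chance. The reason joint estimation does worse is not settled, and the improvement isn't established for real ponds or absent drivers. She can test accuracy by simulating repeated releases and comparing establishment with the scores.

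I recommend switching to separate fits and funding the twelve lowest offsets.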